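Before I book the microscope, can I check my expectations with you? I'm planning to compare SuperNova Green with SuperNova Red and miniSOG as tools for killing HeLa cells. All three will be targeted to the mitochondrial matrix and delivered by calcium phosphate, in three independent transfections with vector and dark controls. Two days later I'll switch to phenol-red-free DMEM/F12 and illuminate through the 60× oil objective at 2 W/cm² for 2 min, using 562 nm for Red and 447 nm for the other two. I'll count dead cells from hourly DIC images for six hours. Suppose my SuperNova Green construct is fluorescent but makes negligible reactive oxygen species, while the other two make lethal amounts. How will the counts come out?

Let's follow a cell through the session. It has had two days to recover from transfection and import the protein into its mitochondria. We change its medium, then give it 2 W/cm² for 120 seconds, which is 240 J/cm². At 447 nm its own flavins absorb some of that, as does riboflavin in the medium, so could the light alone kill it?

That is a substantial dose, and we should expect some oxidative stress. To spoil the comparison, though, it would have to kill a large share of ordinary HeLa cells within six hours. Endogenous flavins are mostly protein-bound and quenched, and peroxide formed in the tiny illuminated patch of medium diffuses into the whole dish. Modest background death is more likely, and vector cells illuminated at each wavelength will measure it.

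Next we ask whether the cell we count actually contains the protein. Calcium phosphate leaves some cells untransfected, and DIC cannot distinguish them. That would dilute the killing without reversing the order, and we can avoid it by marking fluorescent cells briefly beforehand, since the exposure may bleach them.

With the stage kept warm and the pH steady, we should see Red and miniSOG cells round up, bleb and die in increasing numbers over the six hours. SuperNova Green counts should stay low, close to the 447 nm vector control, and dark controls should stay low too. Fluorescence alone won't kill these cells, so your comparison should reveal the inactive construct.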